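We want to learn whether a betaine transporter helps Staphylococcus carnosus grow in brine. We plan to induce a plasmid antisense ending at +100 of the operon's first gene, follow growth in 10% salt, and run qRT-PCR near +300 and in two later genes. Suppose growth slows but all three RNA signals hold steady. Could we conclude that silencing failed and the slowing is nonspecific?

Your three witnesses all stand downstream of the event you want them to report. Whenever a single circumstance could mislead every test, counting concordant results overstates the evidence. Yeast workers can score a strain as unresponsive to a killer neighbour by three measures of inhibition or death, while its cells are elongating unnoticed.

For you, that circumstance is survival of the transcript beyond the paired region. Antisense can sharply reduce signal where it binds and leave the rest almost untouched, probably because downstream RNA outlasts a cut. You might therefore dismiss a real role in salt tolerance. The evidence is narrow and other laboratories' results vary, so treat this as a possibility to test.

Base your judgement on an amplicon with one primer inside the targeted region, about +10 to +30, and one beyond it, about +160 to +200. This reads the affected site without amplifying the antisense or its plasmid. Verify that inducer alone doesn't shift it in empty-vector cells. If only this signal drops, report local knockdown. If it also holds steady despite antisense induction, measure transporter protein or uptake before declaring that silencing failed.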